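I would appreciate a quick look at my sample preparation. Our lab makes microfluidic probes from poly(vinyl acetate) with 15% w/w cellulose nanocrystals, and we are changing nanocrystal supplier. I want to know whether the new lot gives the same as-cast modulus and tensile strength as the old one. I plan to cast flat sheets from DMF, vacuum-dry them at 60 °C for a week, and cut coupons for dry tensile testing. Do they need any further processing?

No, your preparation suits your question. The extra step used with this composite is an hour of pressing on the mold at 90 °C. It matters when making enclosed channels, because cast channels 100 µm wide lose half or more of their depth when soaked and thermally bonded.

Your coupons are flat, so they have no channel to preserve, and you want their as-cast properties. Pressing makes the dry film stiffer and stronger, which would alter the very quantities you are comparing.

Cast several independent sheets from each lot, using the same solids content and drying schedule. Cut coupons with the same die, reject any with bubbles or nicked edges, and measure the width and thickness of each. Store and test them at the same temperature and humidity, alternating between lots at a fixed strain rate. Take modulus from the initial linear slope of stress against strain, and strength from the maximum force divided by the original cross-sectional area.

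Go ahead with unpressed coupons, and compare the lots using one average per sheet.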